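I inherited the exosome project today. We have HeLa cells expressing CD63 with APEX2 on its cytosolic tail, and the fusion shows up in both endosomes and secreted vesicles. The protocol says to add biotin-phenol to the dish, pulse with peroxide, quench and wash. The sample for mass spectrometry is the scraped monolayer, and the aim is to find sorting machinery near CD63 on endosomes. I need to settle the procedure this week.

My signal will come from APEX2 making short-lived radicals that tag nearby proteins during the peroxide pulse. If I needed that to happen inside vesicles already scattered through the medium, I would concentrate and pellet them first, since they can remain unlabelled on the dish. But I am harvesting the monolayer, and the endosomes I care about are inside cells, where dish labelling works.

I'll keep the protocol: 30 minutes in 500 µM biotin-phenol, one minute in 1 mM H2O2, then quenching and lysis. One dish without peroxide will show my background.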